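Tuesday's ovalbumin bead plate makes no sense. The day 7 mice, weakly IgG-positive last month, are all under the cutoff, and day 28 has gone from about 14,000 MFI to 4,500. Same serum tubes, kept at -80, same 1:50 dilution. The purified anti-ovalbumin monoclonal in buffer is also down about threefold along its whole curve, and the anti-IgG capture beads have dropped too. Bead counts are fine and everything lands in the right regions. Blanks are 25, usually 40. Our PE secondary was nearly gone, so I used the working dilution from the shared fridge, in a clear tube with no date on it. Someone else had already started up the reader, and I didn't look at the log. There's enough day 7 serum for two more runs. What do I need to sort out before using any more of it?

Sort out the secondary first, then check the reader. My best bet is that the undated PE dilution has deteriorated or was made up wrongly, since PE keeps poorly when dilute and exposed to light. The monoclonal and capture beads both fell, which points away from your sera and ovalbumin coupling. A threefold loss could easily hide weak positives, so treat Tuesday's day 7 results as invalid.

The other real candidate is the reader, through a bad calibration or a lower reporter gain setting. Correct bead regions don't clear it, because classification uses a different laser, and lower blanks fit either cause. Read Tuesday's log, compare the settings with last month's, and run the verification beads, recalibrating if they fail.

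Then run a small plate without any day 7 serum. Include blanks, the monoclonal curve, capture beads and day 28 serum at 1:50, in duplicate, comparing the fridge tube with freshly diluted secondary at your usual concentration. Use the last of your old stock if you can, alongside its replacement. If fresh secondary restores the signal, discard the fridge tube. If both now read normally, suspect Tuesday's reader setup or handling. If both stay low on a verified reader, make fresh buffer and check the secondary incubation time and shaking, then try your beads on another instrument.

Order the same secondary now, ideally the same lot. Titrate a new lot over about 1 to 4 µg/mL, and store the stock dark at 4°C, never frozen, diluting it on the day.

Go back to day 7 once the curve and day 28 are within about 20% of last month's values and a weak control is clearly positive. Day 28 serum diluted to last month's day 7 signal is ideal, and worth aliquoting for every future plate. Run preimmune sera alongside to confirm the cutoff, and don't rescale Tuesday's numbers, because signals that close to background won't correct reliably.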